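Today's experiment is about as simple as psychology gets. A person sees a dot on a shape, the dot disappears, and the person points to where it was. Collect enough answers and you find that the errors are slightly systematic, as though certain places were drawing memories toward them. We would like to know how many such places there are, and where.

Fit four prototypes and you will get four, however many exist. Slide them into the corners and you still haven't tested the number. Instead, play telephone, which amplifies faint shared biases. Scatter 500 starting dots, and relay each through about 20 people, each reproducing the previous answer, until the overall pattern holds steady. Blur the final dots with a Gaussian one fortieth of the image wide. Expect stronger and weaker regions toward edges and vertices. Shorter looks or heavier blurring can leave fewer peaks, so quote both settings whenever you count.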